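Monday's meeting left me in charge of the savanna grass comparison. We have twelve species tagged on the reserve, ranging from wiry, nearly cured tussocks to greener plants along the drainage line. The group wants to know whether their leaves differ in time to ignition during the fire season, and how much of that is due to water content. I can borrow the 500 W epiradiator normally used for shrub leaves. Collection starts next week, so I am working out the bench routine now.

My first decision is where the sample sits. If I put fine grass straight on that disc, it may flame instantly, and I could finish with twelve sets of zeros. Collecting more plants or borrowing a faster camera would hardly help. I have to slow the heating until there is a wait to measure.

I will rig a 2-mm wire mesh about 1 cm above the disc. With nothing on it, my thermocouple should read 370–400 °C at the mesh, under a constant vertical airflow of 0.1 m/s. Each load will be 0.2 g, snipped to 2 cm, since tiny loads may not catch and big ones bring pile height into play.

I expect roughly one to four seconds, but these settings have not been widely checked. My pilot will therefore use the driest wiry leaves and the wettest broad ones. The first must take many frames and distinctly longer than my placement, or the mesh goes up. The second must flame, or it comes down. After that I will leave the rig alone and work out plant numbers from the pilot variance.

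Every plant will supply a fresh portion, kept sealed and burned within 48 hours, and a portion dried at 70 °C for at least 48 hours. Weighing before and after drying gives me moisture as (fresh mass − dry mass)/dry mass. I will film at 25 frames per second, count from placement to first flame, and divide by 25. Subtracting dry delay from fresh delay gives the moisture effect.

Afterwards I must look for values heaped at my timing limit. An overall species difference will not justify a strict ranking, and the fresh order may mostly reflect wetness on collection day. I will use literature delays only where position, temperature and ignition source agree with mine. Predicting how long or fast tussocks burn would need whole-plant tests.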